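Dopamine transporter scoring is meant to reveal the loss of nerve endings in a brain region. I read that resizing scans to a template makes this region disproportionately large in small heads. A fixed quota of bright points then covers only its hottest centre, inflating the score and potentially hiding disease.

I also read that disease genes look more distinctive in interaction networks than they should, because they concentrate in functions that are unusually connected anyway. Controls with the same mix of functions usually narrow the gap. In each case, a group stands out partly through a trait that nobody meant to score.

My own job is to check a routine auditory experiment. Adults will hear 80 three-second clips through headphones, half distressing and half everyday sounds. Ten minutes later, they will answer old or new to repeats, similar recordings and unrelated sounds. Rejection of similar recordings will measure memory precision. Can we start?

I can see an unintended way to score here too. Someone may reject a second creaking door because its pitch has changed, or because the first door never comes to mind. Poor retrieval would act like small head size or gene function, lifting whichever category has more of it. I suspect that everyday sounds will look falsely precise, although I'm extrapolating from scenes.

Matching the recordings for similarity won't help as matching genes does, since "new" would still cover both experiences. Before starting, I'll add a "similar" response, standardise its explanation, and include unrelated sounds in both categories. My primary score will be P(similar | similar recording) − P(similar | unrelated sound). If my suspicion is right, everyday sounds should draw more "new" responses to their near-copies without leading on that score.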